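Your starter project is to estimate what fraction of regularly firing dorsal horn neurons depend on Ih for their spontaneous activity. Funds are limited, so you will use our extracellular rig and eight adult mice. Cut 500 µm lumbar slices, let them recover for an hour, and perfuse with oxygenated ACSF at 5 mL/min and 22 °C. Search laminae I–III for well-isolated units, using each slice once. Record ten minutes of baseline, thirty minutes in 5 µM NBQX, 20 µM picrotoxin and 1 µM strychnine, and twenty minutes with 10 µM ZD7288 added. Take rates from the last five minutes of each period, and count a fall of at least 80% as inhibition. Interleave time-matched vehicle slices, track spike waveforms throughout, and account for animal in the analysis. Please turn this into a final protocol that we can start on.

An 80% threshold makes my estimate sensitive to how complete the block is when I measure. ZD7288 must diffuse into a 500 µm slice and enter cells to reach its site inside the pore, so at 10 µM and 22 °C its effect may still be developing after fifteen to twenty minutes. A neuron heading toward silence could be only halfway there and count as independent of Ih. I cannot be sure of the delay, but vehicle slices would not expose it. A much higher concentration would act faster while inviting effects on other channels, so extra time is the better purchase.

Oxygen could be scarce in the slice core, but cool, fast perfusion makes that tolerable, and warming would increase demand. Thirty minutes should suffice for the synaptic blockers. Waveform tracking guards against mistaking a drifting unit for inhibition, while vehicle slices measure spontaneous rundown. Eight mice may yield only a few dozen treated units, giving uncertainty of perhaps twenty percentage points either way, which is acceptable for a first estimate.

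What would justify any particular stopping time? Diffusion arguments tell me to wait longer but supply no reliable number, and a steady firing rate could conceal partial block. The number has had to be measured experimentally. Near-complete block at this concentration, thickness and temperature tends to take well over an hour, so even doubling the exposure risks undercounting. Ninety minutes is a starting point with limited support, which voltage-clamping Ih in a few equally deep cells would check.

I will prepare and perfuse the slices as specified, then record ten minutes of baseline, thirty in 5 µM NBQX, 20 µM picrotoxin and 1 µM strychnine, and ninety with 10 µM ZD7288 added. Interleaved vehicle slices will run equally long, with waveforms tracked throughout. Using each period's last five minutes, I will report the fraction of regular units falling at least 80% from their rate in blockers, accounting for animal. Because long exposure can affect other channels, inhibition will support Ih dependence without proving it.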